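Bile salts at 4 mM, about the fasting level, can wreck a sheet of duodenal cells whose upper surface is short of oxygen. With resident gut bacteria added, the same dose can leave it intact. The protection is unexplained, and testing bile alone would miss it.

Staphylococcus aureus also changes with its company. The drug targocil stops it in broth by blocking a wall polymer's export, yet much larger doses can fail to hold that polymer down in serum, again for no known reason. Each pared-down test makes its subject look too easy to harm.

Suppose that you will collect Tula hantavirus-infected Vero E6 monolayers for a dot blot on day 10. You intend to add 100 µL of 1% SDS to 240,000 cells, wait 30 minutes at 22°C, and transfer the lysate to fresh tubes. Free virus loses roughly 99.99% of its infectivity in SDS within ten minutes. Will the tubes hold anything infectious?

Notice that the percentage belongs to a pared-down test as well.

| Challenge | Succeeds against | Can fail against |
|---|---|---|
| Bile | Lining alone | Lining with bacteria |
| Targocil | Bacteria in broth | Bacteria in serum |
| SDS | Free virus | Virus in cells |

Your tubes fall in the last column, so calling them harmless risks an exposure.

**What to know:** Expect them to be infectious. Unheated 1% SDS fails on these monolayers, whereas 0.5% NP-40 leaves no detectable virus, on limited evidence. You could not deduce that order from denaturing strength or cell-free figures.

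**What to do:** Use NP-40 for 30 minutes and validate at your highest infected cell load. Remove detergent, verify recovery of a virus spike, culture for at least 7–9 days, and immunostain a plaque assay. Any positive treated replicate forbids release, which also requires biosafety approval.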